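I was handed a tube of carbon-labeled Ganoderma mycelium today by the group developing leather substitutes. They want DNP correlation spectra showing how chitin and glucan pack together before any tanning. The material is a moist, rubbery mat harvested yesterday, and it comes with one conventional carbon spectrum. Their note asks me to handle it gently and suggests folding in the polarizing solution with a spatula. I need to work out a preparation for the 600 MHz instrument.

The spatula is what worries me. This mat consists of intact hyphae, whose dense and partly hydrophobic walls probably keep the radical at a distance unless it is worked in mechanically. I could fold or soak all day and still get an on/off ratio of 1, where grinding might give about 30. Time goes as the inverse square of sensitivity, so being gentle could cost a factor of about 900. Getting the radical in has to come first.

I will wash the mat thoroughly, since fresh cells might reduce the radical, and chill the mortar for the same reason. Then I will make up fresh 10 mM AMUPol in d8-glycerol/D2O/H2O, 60:30:10 by volume. About 5 mg of moist mat goes into the mortar with 50 µL of that solution, and I will grind for 10–15 minutes. I should set a timer so that I do not stop as soon as it looks mixed. About 3 mg of the wet paste then goes into a 3.2 mm sapphire rotor, which I will cool to around 100 K.

My first measurement will be a pair of carbon cross-polarization spectra differing only in whether the microwaves are on. I need ε = I(on)/I(off) for the anomeric carbons at 99–105 ppm, because tall glycerol peaks would only tell me about the solvent. I will measure buildup on those same carbons. An ε near 30 with a buildup time of 3–5 seconds would satisfy me, although those benchmarks have a narrow basis and Ganoderma may differ.

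If the wall responds weakly, especially with slow buildup or a strongly enhanced solvent, I go back to the mortar. If the solvent is unenhanced too, I check the radical and the microwave source.

The group's concern about structure is fair, so I will repeat their conventional spectrum on ground material and look for changes in shifts and linewidths. I will book the long runs only after these checks.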